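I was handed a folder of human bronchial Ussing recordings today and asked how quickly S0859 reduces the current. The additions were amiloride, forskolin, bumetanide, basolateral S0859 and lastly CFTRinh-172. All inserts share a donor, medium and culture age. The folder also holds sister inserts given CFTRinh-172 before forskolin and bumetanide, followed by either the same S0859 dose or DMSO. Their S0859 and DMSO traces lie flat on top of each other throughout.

What matters most is reading the CFTR-blocked traces before I choose a fitting window, and here they show no difference between drug and vehicle. I can use an ordinary decay fit.

I looked because S0859 can evoke a small, short-lived increase in bronchial cultures. That increase survives CFTR inhibition and is reduced by CaCCinh-A01, so calcium-activated chloride channels are the suspected carrier, although the evidence is limited. When present, it hides early inhibition and distorts the time constant. It would have appeared in these sister inserts, which had the same dose and growth conditions.

My plan is therefore the routine one.

1. I will confirm that each test trace had levelled off after bumetanide, so that a continuing bumetanide response is not credited to S0859.

2. I will set time zero at the S0859 addition and drop only the points recorded while the bath was mixing.

3. I will fit I(t) = I∞ + A·exp(−t/τ) up to the next addition. I∞ is the level the current settles at, A is the size of the decaying part, and τ is the time constant.

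4. I will inspect the residuals and refit from a slightly later start. If one exponential describes the fall, τ should barely move.

5. I will take the current after the final CFTRinh-172 as zero CFTR current. The fraction inhibited is then the S0859-induced drop divided by the CFTR current just before S0859.

6. I will report each insert's τ as apparent, since it includes the time the drug takes to reach the cells, and show the sister traces alongside.

There is no reason to order another blocker, subtract a control or discard more of the early record. If we change donor or medium, I will repeat the blocked control, but this folder can be fitted today.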